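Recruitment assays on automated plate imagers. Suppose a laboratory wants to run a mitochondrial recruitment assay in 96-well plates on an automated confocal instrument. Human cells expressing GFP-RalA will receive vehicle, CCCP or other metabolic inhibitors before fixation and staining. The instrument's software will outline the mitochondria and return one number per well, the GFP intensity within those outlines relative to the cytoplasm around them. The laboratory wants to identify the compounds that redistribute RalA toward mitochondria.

A plate imager produces its numbers by sorting pixels into regions. Those bright in the marker channel become the organelle mask, and a surrounding collar supplies local background. Protein landing in the mask raises the ratio of the two. Protein landing in the collar lowers it.

This matters because GFP-RalA in CCCP-treated human cells mainly forms puncta beside mitochondria. Experience at the microscope, rather than a quantified comparison, shows that overlap misses this signal. Automated acquisition leaves the geometry unchanged, so a responding well can be exported as a negative one.

Sorting wells by shape is no substitute for locating the signal. RalA forms rings after both valinomycin and oligomycin plus antimycin A, but overlap detects only the latter response. The assay is therefore set up as follows.

1. Save images from randomly positioned fields, with vehicle wells on each independently prepared plate.
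2. Review every compound and plot both channels along lines through the mitochondria. This step determines whether the final number is meaningful.
3. Retain overlap for compounds whose peaks coincide. Send those with offset peaks through the remaining steps.
4. Apply a median filter, a top-hat filter and a threshold to each channel, and average the two binary masks.
5. Pass a window over the averaged image, with 64 × 64 pixels as the starting size.
6. Calculate S = m × min(G/M, M/G), where m is the window's mean nonzero pixel value, and G and M are its GFP and mitochondrial mask signals. A window lacking either channel scores zero.
7. Average the nonzero values of S for each image.

Compare every compound with vehicle wells processed by the same metric. Enter those that raise overlap as showing recruitment, and add those that raise the proximity index to the hit list as showing relocalization near mitochondria.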